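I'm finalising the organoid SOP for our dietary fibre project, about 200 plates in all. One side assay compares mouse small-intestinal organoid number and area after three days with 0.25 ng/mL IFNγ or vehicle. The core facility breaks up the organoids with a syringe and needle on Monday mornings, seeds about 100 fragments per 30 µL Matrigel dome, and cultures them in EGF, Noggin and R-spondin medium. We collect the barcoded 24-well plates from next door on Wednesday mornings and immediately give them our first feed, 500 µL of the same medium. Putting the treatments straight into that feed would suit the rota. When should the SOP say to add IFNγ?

By Wednesday morning our fragments will have had about 48 hours to recover, and the thing we are trusting is that this is long enough. If they were still open and injured, IFNγ could be changing their survival after shearing, and we would misread that as an effect on established organoids. Mouse small-intestinal fragments normally seal within hours, though, and are growing and beginning to bud by the second day. Waiting longer would mostly push the endpoint towards crowded domes and debris-filled lumens, making both number and area harder to interpret.

We might also wonder whether collection and feeding disturb them enough to matter. The plates only travel from next door, the medium formulation stays the same, and vehicle wells get identical handling. Fresh growth factors will give both groups a boost, but that is a consistent starting condition. A separate dosing visit would add handling without removing any evident bias.

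The dose itself favours using the feed. Each well receives only 125 pg of IFNγ, which is more evenly delivered from a bulk preparation of medium than by tiny individual additions. It should diffuse through a 30 µL dome early in a three-day exposure, and it reaches the outward-facing basolateral surface directly. Seeding will vary somewhat around 100 fragments, but that happens before treatment and adds scatter without favouring either group. Three days in 500 µL is a normal feeding interval at this density, and finishing on Saturday puts us at day five, within an ordinary passage.

We can be confident in the timing that suits the rota. The SOP should say to add IFNγ at 0.25 ng/mL, or vehicle, in the first 500 µL feed immediately after Wednesday morning collection, and to measure organoid number and area 72 hours later, on Saturday morning.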